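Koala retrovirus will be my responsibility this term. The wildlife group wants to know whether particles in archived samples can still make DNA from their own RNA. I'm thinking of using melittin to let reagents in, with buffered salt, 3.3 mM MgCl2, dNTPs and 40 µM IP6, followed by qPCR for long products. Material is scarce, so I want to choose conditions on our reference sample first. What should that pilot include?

Moloney murine leukemia virus needs millimolar ribonucleotides in such a buffer, despite not building DNA from them, so weak synthesis might reflect my recipe. I can't assume the koala virus is the same. Holding IP6 at 40 µM, I'll compare my mix unchanged, with 6.7 mM pH-matched ATP, and with reduced MgCl2 but no ATP. A dNTP-free tube will define background. If the unchanged mix is comfortably above background and equally productive, I'll keep it. If lower magnesium matches ATP's benefit, I'll optimize magnesium. If only ATP helps, I'll adopt it.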